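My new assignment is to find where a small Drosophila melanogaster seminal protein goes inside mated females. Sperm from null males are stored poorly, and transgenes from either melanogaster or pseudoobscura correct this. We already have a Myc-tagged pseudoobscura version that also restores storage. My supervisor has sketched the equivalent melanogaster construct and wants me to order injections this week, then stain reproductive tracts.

I should order several designs, varying tag and position, and keep the tagged pseudoobscura stock going. Interchangeable proteins can have different surfaces and processing, so the identical Myc insertion could leave ours completely inactive. It might even reach the storage organs anyway, which means staining cannot validate it. Before expanding any stock, I'll count stored sperm against wild-type, null and untagged-rescue controls. If no melanogaster fusion works, I'll stain the pseudoobscura one as a declared surrogate, checking its location by blotting dissected organs for untagged melanogaster protein with contamination controls.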